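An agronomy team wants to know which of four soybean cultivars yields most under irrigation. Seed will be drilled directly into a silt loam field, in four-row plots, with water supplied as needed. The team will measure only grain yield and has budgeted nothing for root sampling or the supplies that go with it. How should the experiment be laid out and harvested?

Most people would start with a randomized complete block design, sow the plots and weigh the grain. That is the right approach here.

A yield-only study does need extra care when soybean is raised in pipe. In bare PVC columns of sand and calcined clay, wick-watered from below, the plants grow stunted and shallow-rooted, while in columns lined with polyethylene they stay healthy and set seed. Sleeves belong in such an experiment even if no roots are wanted, and the clay product must be shown to carry plants to maturity. This team, however, is drilling seed into a field. The roots will meet neither pipe nor calcined clay, so there is nothing to line and no mix to test.

Begin by dividing the field into at least four blocks, each as uniform as possible in soil and drainage. Assign the four cultivars to plots at random within each block. Sow them on the same day, at the same depth and rate of viable seed, and manage inoculation, fertility, weeds and irrigation uniformly. Count the stands after emergence so that poor establishment can be recognized later.

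At maturity, trim the plot ends and harvest the two middle rows, which reduces the influence of alleys and neighboring cultivars. Record the harvested area, grain mass and grain moisture for each plot. Adjust to 13% moisture by multiplying the mass by (100 − measured moisture percentage)/87. Divide by the harvested area and express the result in kilograms per hectare.

Analyze the yields with cultivar and block in the model, inspect the residuals, and report the differences between cultivars with confidence intervals.

The team should sow its plots as planned and buy no sleeves.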